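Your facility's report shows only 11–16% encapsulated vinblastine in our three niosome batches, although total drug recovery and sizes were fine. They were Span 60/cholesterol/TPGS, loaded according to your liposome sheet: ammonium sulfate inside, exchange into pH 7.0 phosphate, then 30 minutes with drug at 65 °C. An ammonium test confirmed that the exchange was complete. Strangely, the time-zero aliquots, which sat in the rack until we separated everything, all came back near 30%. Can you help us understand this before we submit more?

The likeliest explanation is that the 65 °C step on our liposome sheet is too hot for your niosomes. The time-zero aliquots were effectively loading at room temperature while they waited, and did about twice as well. Vinblastine can enter without much heat, whereas a hot membrane containing TPGS can lose both gradient and drug without changing size.

Before submitting more, we suggest this test on one freshly exchanged batch:

1. Load at room temperature, 37 °C and 45 °C, with a 65 °C control. Sample at 10, 30, 60 and 120 minutes, separating each aliquot immediately. We expect one of the two coolest conditions to win.

2. Include a true time zero and a control with ammonium sulfate on both sides. If these also give about 30%, that figure reflects membrane binding rather than gradient loading.

3. Heat drug-free vesicles in parallel, cool them and add acridine orange. Weaker quenching after 65 °C would confirm gradient loss, and you can check this before paying for any drug assays.

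If cooler loading stalls near 30% with the gradient intact, halve the drug input and raise the external pH to 7.4, so that more vinblastine is uncharged. If the gradient fades even without heating, halve the TPGS and bring cholesterol to 40 to 50 mol%. Please separate future samples before sending them, so that loading cannot continue in transit.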